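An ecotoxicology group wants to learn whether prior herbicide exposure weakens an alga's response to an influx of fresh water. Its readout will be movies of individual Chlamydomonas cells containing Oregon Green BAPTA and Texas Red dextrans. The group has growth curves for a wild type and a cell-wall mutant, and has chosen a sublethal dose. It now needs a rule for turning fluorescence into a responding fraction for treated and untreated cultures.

A cell is counted only if it produces a spike and that spike is detected. Ignoring false positives,

observed fraction = P(spiking, given strain and stimulus) × P(detection, given spiking).

If either factor approaches zero in untreated cells, there is nothing for the herbicide to reduce.

The first factor depends above all on strain. One might predict that removing the wall increases membrane stretch and hence signalling. Yet wall-deficient cells can give no hypo-osmotic spikes, whereas half or more of walled cells usually respond. With salt the order can reverse, so there is no general ranking of sensitivity. Choose the wild type. The evidence is thin and the mechanism unproven, so any mutant work needs a walled control alongside it.

That factor also requires healthy cells and a steep shock. Load the dyes biolistically, wait two hours, and select motile cells. Once they are attached, perfuse at 3 ml/min with 5 mM HEPES (pH 7.4), 1 mM KCl and about 300 µM free Ca²⁺. Change abruptly to deionized water with 50 µM CaCl₂, since twofold dilution is insufficient.

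The second factor follows from the optics. Green intensity reflects dye amount and calcium, while red reflects dye amount, so R = green/red cancels changes common to both. Measure the cell body alone, because flagella signal independently. A spike lasts about two seconds, so 3-5 frames per second supplies six to ten points. A Savitzky-Golay filter with window 5 and order 2 preserves that shape. Because spikes point upward, fit the baseline R₀ by asymmetric least squares.

A typical peak has R/R₀ near 1.06, below a 1.10 cutoff. Therefore require R/R₀ > 1.03 for at least two consecutive frames. Estimate false positives from unstimulated traces, and confirm that calcium removal with EGTA suppresses events. Finally, divide cells with events by cells recorded in each culture and compare treatments.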